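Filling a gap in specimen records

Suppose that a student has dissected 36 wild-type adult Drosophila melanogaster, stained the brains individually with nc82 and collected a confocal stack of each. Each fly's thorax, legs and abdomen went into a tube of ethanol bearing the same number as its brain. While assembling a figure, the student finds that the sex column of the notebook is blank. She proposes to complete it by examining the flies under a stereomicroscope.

Her proposal is sound. Special care is needed when a brain image is the only surviving evidence of sex. In that case, workers tend to rely on antennal lobe glomeruli and overlook the more reliable male enlargement of the protocerebral arch, ring and lateral junction. Here every brain has a numbered body, so nothing has to be inferred from neuropil, and ordinary external characters settle the question.

She should place each body in a dish with enough ethanol to keep it from drying. A male has a sex comb, a short row of dark, stout bristles, on the first tarsal segment of each foreleg. His abdomen ends in a dark genital arch with claspers. A female lacks sex combs and has a more pointed abdomen ending in ovipositor plates. These structures are more dependable than body size or abdominal color, which vary with nutrition and age.

Opening one tube at a time preserves the link between body and image. She can enter each result beside its stack number and continue with the figure.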